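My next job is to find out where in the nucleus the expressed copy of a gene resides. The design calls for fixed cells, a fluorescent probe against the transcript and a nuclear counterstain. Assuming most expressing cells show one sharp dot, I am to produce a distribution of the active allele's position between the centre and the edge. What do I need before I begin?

The natural first move is to find each dot's centre and enter it as the allele's position. But I would be assuming that the dot is at the gene, and nothing in those images tests that. Around three quarters of lone H19 dots in fetal pig muscle sit apart from both copies of H19. That RNA probably accumulates elsewhere after transcription. IGF2 dots in the same tissue stay at their locus, so I have to judge my transcript individually.

I'll detect the RNA first, stabilize its signal, and then do DNA FISH for the locus in a different colour. About 50–100 nuclei will do. For every dot I'll take the centre-to-centre 3D distance to the closest allele, and count it as adjoining within 1 µm. I also want a slide digested with RNase, plus a reference transcript known to remain at its gene.

If my dots vanish with RNase and adjoin about as often as the reference's, I'll use them to choose the active allele and plot its DNA position. Failing that, my plot will be titled "Position of RNA signal".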